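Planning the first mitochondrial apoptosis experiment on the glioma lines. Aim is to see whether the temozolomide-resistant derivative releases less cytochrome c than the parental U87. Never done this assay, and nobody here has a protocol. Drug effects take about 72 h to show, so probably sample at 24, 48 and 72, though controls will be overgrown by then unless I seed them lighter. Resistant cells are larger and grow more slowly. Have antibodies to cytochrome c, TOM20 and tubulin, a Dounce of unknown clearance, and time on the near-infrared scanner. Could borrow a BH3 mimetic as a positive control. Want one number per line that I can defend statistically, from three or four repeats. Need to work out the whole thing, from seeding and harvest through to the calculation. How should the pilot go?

I'll use digitonin fractionation and measure the percentage of cytochrome c in the cytosol. The Dounce is only a fallback, because it could break the two cell sizes differently.

First I'll titrate digitonin on each untreated line at 25, 50, 100 and 200 µg/mL, using a million cells per 100 µL of PBS with 250 mM sucrose and protease inhibitors. After 5 minutes on ice, I'll spin at 1,000 g for 5 minutes, clear the supernatant at 12,000 g for 10 minutes, and dissolve the combined pellets in an equal volume of SDS buffer. I want the lowest dose giving over 90% trypan-positive cells, with no cytochrome c or TOM20 in the supernatant. Cold can shift tubulin's solubility, so I'll borrow GAPDH if possible.

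For the pilot, I'll seed 10 cm dishes at roughly 300,000 parental and 500,000 resistant cells, adjusting to keep controls below 80% confluence. Resistant cells get a week off maintenance drug first. The next day I'll add 100 µM temozolomide or matched DMSO, then harvest at 48, 72 and 96 hours, since temozolomide kills late. I'll pool floaters with attached cells, count them and fractionate fresh. A BH3 mimetic alone may do little, so my positive control will be ABT-263 plus S63845, 1 µM each for 4 hours, or staurosporine. Adding 10 µM Q-VD-OPh throughout should preserve cells that have released.

I'll run equal cell equivalents on a 15% gel, transfer to 0.2 µm low-fluorescence PVDF and check linearity with a dilution series. Release is 100 × cytosol/(cytosol + pellet), and each line's number is treated minus vehicle.

That ratio misses any cytochrome c shed in microvesicles. I don't know whether these lines export it, so in the pilot I'll also blot a 10,000 g, 30 minute pellet of the cell-free medium. If that signal is appreciable, I'll instead report each line's percentage loss of mitochondrial cytochrome c against vehicle, normalised to TOM20 provided that stays steady.

The pilot fixes one time point. Then I'll run four independent repeats with both lines side by side, reporting the paired difference, its 95% confidence interval and a paired t-test. If parental release is barely detectable, I'll extend to 120 hours or score cytochrome c and TOM20 staining cell by cell.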